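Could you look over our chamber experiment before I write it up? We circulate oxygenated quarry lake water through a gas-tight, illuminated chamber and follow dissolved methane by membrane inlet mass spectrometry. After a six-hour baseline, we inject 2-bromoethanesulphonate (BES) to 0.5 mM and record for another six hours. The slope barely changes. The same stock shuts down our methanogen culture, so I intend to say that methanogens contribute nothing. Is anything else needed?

Yes, you need direct evidence about the methanogens in that chamber. Your culture shows that the stock inhibits, but BES can also drive methane production up in lit, oxygenated water, even where no methanogen activity is detectable. Assuming no drift, your baseline slope minus your later slope equals eM − S: the inhibited fraction e of methanogenesis M, less the stimulated production S. A steady slope could hide a loss and a matching gain, and continuous recording does not reliably separate them.

First, run an uninjected chamber alongside, which also reveals drift. Collect starting and final samples from both for mcrA and methanogen 16S rRNA genes and transcripts. Finding none in untreated water, with good detection limits, would justify calling their contribution minor. Finding expression would leave their share open.

Next, repeat the injection in darkness and in sterile-filtered water to probe light-dependent and abiotic responses. Replicate on several dates, log oxygen and use two-sided slope tests.

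For now, your manuscript can say only that BES did not measurably change net production.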